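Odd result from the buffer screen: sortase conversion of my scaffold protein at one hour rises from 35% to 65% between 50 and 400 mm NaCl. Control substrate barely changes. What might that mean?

Most likely, salt is making your scaffold's sortase site more accessible by weakening an electrostatic interaction. The flat control argues against an effect on the enzyme itself, provided it wasn't already near completion (check an earlier time point if so).

The tagged end may be sticking to an oppositely charged patch, or the scaffold may self-associate at low salt. Charge repulsion between scaffold and sortase is also possible. Check the five or so residues before the motif, since an acidic run there can slow ligation even in a disordered tail, and salt might ease that. Compare light scattering or size exclusion at 50 and 400 mM NaCl. Larger species at low salt point to self-association, while unchanged size favors a local effect, which a short, neutral spacer before the motif may relieve.

If you just need product, use 400 mM and run for two to three hours.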